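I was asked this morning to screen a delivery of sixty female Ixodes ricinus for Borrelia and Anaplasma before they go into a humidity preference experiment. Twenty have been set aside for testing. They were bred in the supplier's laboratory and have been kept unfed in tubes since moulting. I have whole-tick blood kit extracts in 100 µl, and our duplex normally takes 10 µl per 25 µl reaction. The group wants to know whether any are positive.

Is 10 µl too much? I would worry if these had been pulled off dogs or cats. Ticks that have attached to a host, even ones that still look flat, can give extracts that wipe out amplification of one or both targets. For those I would drop to 2 µl and count spike failures across dozens of extracts.

These females are laboratory-bred and unfed, however, and such ticks amplify normally at 10 µl. The risk seems to follow attachment, and they have gone straight from the moult into tubes. Cutting the volume would only cost me light infections. Detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V with volume v tested. With 20 copies in 100 µl, that is about 86% for one 10 µl well and 33% for a 2 µl well.

I will keep 10 µl and run duplicates with the usual extraction blanks and controls. Experience with tick extracts varies between labs, so I will check our routine internal control as always, then report the results as read.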